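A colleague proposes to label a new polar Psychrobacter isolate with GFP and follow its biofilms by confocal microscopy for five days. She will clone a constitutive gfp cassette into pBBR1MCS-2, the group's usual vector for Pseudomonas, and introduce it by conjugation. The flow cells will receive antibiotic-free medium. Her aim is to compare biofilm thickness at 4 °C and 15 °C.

The plan needs a vector test before the cloning. Success in Pseudomonas may not carry over, because pBBR1MCS-2 does not take in some Psychrobacter strains. That rests on informal observations, and labs disagree; the vector does work in strain D2.

She should conjugate the empty plasmid into her own isolate, together with a parallel mating of the native-replicon shuttle pPS-BR if she can readily get it. Plates from mixtures lacking donor or recipient must stay blank, and the plasmid must be recoverable from colonies confirmed as Psychrobacter. Getting colonies takes about six days.

The medium also needs changing. Without selection, the related shuttle pPS-NR can disappear from half or more of the cells in about thirty generations, and pPS-BR cannot be assumed to do better. Cells that lose GFP would make a biofilm look thinner. Replica plating after unselected growth will show how quickly her isolate loses its plasmid.

I recommend keeping the plain vector if it establishes, trying the shuttle if it doesn't, and adding kanamycin to the feed either way.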